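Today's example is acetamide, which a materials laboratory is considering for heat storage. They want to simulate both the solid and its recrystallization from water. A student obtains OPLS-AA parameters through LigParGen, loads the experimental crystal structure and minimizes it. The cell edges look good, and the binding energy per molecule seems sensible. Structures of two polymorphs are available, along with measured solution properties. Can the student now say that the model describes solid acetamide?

Notice where the parameters came from, and notice that this is a small molecule held together by hydrogen bonds. Ordinary OPLS-AA looks charges up by atom type. LigParGen computes its own, so the same name covers two different models. With urea, the generated model loses the crystal altogether at room temperature and becomes a dense amorphous solid, apparently because its charges are too strong. Yet its minimized cell and cohesive energy look respectable, just like our student's.

Will acetamide do that? We don't know. The evidence is limited to brief simulations of one compound, and LigParGen serves other molecules well. So we test.

First, put the two charge sets side by side. A much larger gap between the oxygen and the amide hydrogens is your warning. Keep the tabulated model as a control.

Second, and this matters most, let the crystal move. Take about five periodic cells in each direction and run at least ten nanoseconds at room temperature and ambient pressure, with the axes scaling independently.

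Third, watch the movie. Equivalent axes may wobble around a common average. If they separate for good while order remains, you have distortion. If order disappears, mobile molecules mean a melt, and molecules that neither travel nor turn mean an amorphous solid. Modest overpacking alone is forgivable.

Fourth, provided order survives, divide the crystal's mean potential energy by the number of molecules and subtract that of an isolated molecule. Compare the magnitude with the sublimation enthalpy.

Fifth, start again from the other polymorph, and run hotter, to uncover trapping. Don't read off a melting point, because periodic crystals superheat.

Sixth, simulate dilute through supersaturated solutions in a single water model. Examine density, radial distribution functions and diffusion, which is the mean-square displacement slope divided by six. High density with slow diffusion points to overbinding.

The student may say yes when both the packing and the solutions pass.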